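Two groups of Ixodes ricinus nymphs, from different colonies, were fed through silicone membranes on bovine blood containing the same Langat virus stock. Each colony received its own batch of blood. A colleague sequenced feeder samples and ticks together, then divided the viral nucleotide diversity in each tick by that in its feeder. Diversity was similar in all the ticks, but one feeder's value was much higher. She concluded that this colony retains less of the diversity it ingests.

Dividing by the feeder value is customary, but it treats errors in that sample as real diversity. Individual blood batches can add rare G>U calls, probably through guanine oxidation, and sequencing everything together does not equalize this. Her colony difference comes from the denominators, although both feeders held the same stock.

She should call variants at matched depth and compare all twelve substitution types across both feeders and the ticks. She needs genome orientation, with G>U separate from C>A. Each X>Y rate equals Y bases at consensus X sites divided by total depth at those sites. Rare G>U spread along the genome and enriched only in the high feeder would suggest damage. The supporting evidence is sparse and comes from mosquito feeds, so she should correct only if she sees that pattern.

If she does, an unaffected feeder or the sequenced stock should be the baseline for both colonies. Without either, she can exclude G>U in the affected frequency range from feeders and ticks, labeling those calls uncertain. Recalculating diversity with and without G>U will show whether the feeders converge and any colony difference remains.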